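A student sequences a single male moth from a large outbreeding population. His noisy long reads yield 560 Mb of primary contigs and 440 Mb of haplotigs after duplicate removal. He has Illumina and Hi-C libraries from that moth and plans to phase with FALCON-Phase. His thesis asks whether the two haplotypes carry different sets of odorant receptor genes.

**Question 1. Why might default settings give him the wrong gene lists?**

Placement cuts each haplotig down to its aligned span. A receptor gene in a haplotype-specific end lies beyond the last match and is dropped during mincing. With large structural differences, losses can total tens of megabases.

**Question 2. What should he change, and how can he verify it?**

He should edit the placement script so that each placed haplotig runs from zero to its full length, while the alignment still sets its position on the primary. Minced sequence plus unplaced haplotigs should total about 1,000 Mb. Merqury, run before phasing and afterward on both phases together, should show almost no rise in missing half-depth k-mers. Support for the edit is narrow, and he can omit it if the default passes these checks.

**Question 3. Which output answers his thesis question?**

He should align unzip-style haplotigs against the phased primary. Pseudohaplotypes copy the primary where no haplotig exists, disguising hemizygous genes as shared. Each apparent absence also needs support from read depth and reads across its breakpoints.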